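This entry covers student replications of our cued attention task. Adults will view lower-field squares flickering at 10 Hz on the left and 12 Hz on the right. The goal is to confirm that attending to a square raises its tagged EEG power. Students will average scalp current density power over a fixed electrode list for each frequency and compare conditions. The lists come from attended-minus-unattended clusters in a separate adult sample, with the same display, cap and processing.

These lists are based on the attention contrast itself, in independent and comparable recordings, so a predefined region is appropriate. Lists based on response strength would be a concern: this display gives contralateral peaks but ipsilateral attention increases, and the strongest channels can miss the change. Without the independent maps, you would need a scalp-wide cluster permutation test. With them, follow the standard procedure.

1. Register the lists before recording, so that the new results cannot influence the selection.
2. Keep the stimulus positions, frequencies and processing as specified, because the lists apply to those conditions.
3. Average evoked power over the listed electrodes for each participant, frequency and condition. Do not substitute channels with bigger signals, since the listed ones already mark where attention acts.
4. Run a paired test for each frequency and correct for the two comparisons. No search over electrodes is involved, so no spatial correction is needed.
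5. Report each difference with its confidence interval, so that readers can judge its size, and treat this as the replication result.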